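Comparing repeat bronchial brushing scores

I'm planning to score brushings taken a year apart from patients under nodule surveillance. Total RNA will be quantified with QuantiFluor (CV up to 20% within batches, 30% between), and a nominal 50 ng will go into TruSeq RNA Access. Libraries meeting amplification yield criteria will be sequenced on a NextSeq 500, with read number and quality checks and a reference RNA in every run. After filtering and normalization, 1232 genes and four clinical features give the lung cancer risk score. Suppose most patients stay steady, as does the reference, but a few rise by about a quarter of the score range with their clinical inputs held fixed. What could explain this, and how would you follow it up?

Quantitation error could change the RNA input, but a 30% deviation means roughly 35–65 ng. Normalization removes differences in overall yield, and even half the intended input should contain ample molecules for a score drawing on 1232 genes. Losing enough diversity to cause this shift would take a far larger shortfall, which should show up in library yield or sequencing checks. Input error is therefore an implausible explanation. The steady reference and stable majority also argue against assay drift, and the clinical inputs are fixed.

That points to a difference in the brushings themselves. Candidates include progression of cancer-associated airway changes, altered smoking exposure, recent infection or inflammation, and a different mix of sampled cells.

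I would confirm that each pair comes from the same patient using expressed variants, examine which genes drive the rise, and review smoking and respiratory history. The rises most likely reflect real changes in airway expression. They do not establish cancer, but they warrant prompt CT review, with repeat brushing or biopsy guided by the nodule's behaviour.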